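One extra phosphate adds about 80 daltons to the RNA remnant on a crosslinked peptide. That is enough to hide it from a mass spectrometry search listing only the expected remnant. The heavier form, possibly a breakdown product of longer RNA, can be the most abundant of all.

Similarly, software that maps short DNA reads drops those too unlike its reference. A duplicated gene with heavily altered introns then seems to consist of exons alone. Both searches lose real material that falls outside their definition of a match.

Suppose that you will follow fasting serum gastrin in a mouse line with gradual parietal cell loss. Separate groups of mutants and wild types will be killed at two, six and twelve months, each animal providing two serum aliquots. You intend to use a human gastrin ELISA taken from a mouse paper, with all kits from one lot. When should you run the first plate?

Timing matters because this detector was also designed around a different form from the one being sought.

| Case | Detector | Liable to be missed |
|---|---|---|
| Crosslinks | Mass list | Heavier remnant |
| Duplicates | Aligner | Altered introns |
| Gastrin | Kit antibody | Mouse hormone |

A progressive rise could look flat, wasting a year. The last row is tentative, as low sensitivity or serum background could do the same.

Run a plate before the study starts, because at least one human ELISA published for mice can miss established hypergastrinaemia. Test about four known high-gastrin mice against four matched normals, in addition to spikes and dilutions. If the expected gap appears, keep control aliquots to accompany the study sera. If it is lost or greatly narrowed, book a mouse-validated radioimmunoassay for all three ages.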